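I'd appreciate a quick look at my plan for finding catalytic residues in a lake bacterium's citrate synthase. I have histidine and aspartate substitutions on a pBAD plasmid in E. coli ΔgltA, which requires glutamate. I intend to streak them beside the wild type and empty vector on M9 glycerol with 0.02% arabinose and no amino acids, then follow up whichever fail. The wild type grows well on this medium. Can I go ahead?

Yes, keep the arabinose. Overexpression disguises crippled enzymes when a trace of product is enough for growth, as with biotin. Your cells must make all their glutamate through citrate synthase, and they need it in bulk, so slight residual activity will not give normal growth.

Score the induced plates once the wild type has grown and while the vector remains negative. Include matching glutamate-supplemented plates to establish viability. Then purify the mutants that fail only without glutamate, and compare their folding and kinetics with the wild type before calling any residue catalytic.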